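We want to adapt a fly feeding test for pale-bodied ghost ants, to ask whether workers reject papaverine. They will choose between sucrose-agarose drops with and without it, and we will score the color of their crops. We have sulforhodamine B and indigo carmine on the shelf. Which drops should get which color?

Put sulforhodamine B in the papaverine drops and indigo carmine in the plain ones, without alternating. In Drosophila, papaverine in sucrose-agarose appears to reduce the blue's visibility over time, so alternating could make animals that ate only that food look empty. This is not established for ants, making the pairing a precaution here.

A constant pairing cannot separate taste for a dye from taste for a food. Start with arenas offering only sucrose in red and blue, and use them to confirm readable crops and estimate the workers' dye preference.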